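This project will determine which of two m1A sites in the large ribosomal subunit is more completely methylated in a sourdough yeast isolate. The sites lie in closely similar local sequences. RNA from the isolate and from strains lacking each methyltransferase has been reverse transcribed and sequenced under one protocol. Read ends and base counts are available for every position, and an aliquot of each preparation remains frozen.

The comparison will rest on LC-MS. Reverse transcriptase can read m1A as ordinary adenosine at a site-specific rate, so equally methylated sites can give very different signals despite similar flanks. Evidence for this is narrow and provides no general correction, so we will measure detection at both sites.

**Sequencing.** We will calculate s = a + (1 − a)m and correct for knockout background. Here a is the fraction of reads covering the 3′ neighbour that terminate there, and m is the site's mismatch fraction. Provided stopped and read-through cDNAs are recovered equally, occupancy lies between s and 100%. We will make no provisional ranking.

**Occupancy.** We will purify 25S rRNA from the frozen aliquots and quantify its nucleosides against an isotope-labelled internal standard. In each knockout, (m1A/A) × adenosines per molecule estimates the remaining site's occupancy. The two estimates must sum to the wild-type value within error, which is roughly 10%. Differences within error will remain unresolved.

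**Calibration.** Dividing s by occupancy will give detection probabilities specific to each site and this protocol. We will not use oligonucleotide slopes, which may not hold for native RNA.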